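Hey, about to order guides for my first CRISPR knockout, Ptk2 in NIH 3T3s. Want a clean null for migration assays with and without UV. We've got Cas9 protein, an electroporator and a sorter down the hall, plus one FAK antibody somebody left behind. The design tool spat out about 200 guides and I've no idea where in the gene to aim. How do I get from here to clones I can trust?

Aim at an early coding exon in the FERM domain that all full-length transcripts share, a little downstream of the start codon. Avoid the C-terminal region, where cutting can leave a truncated kinase and also disrupt FRNK, a separately transcribed FAK inhibitor.

1. Order three synthetic sgRNAs with good specificity and activity scores, across at least two exons. Favour exons whose length isn't divisible by three, so skipping them still shifts the frame.

2. Check your antibody's epitope and test it on parental lysate for the 125 kDa band. You'll want both N-terminal and C-terminal antibodies to catch shortened products. A C-terminal band around 40 kDa may be FRNK, which these guides spare, so it needn't mean a failed knockout.

3. For each guide, mix about 40 pmol Cas9 with 100 pmol sgRNA for 15 minutes, then electroporate 200,000 cells using your instrument's 3T3 program. Include a non-targeting control.

4. After three days, Sanger sequence a roughly 500 bp amplicon and estimate editing with ICE or TIDE. Keep the best two pools, ideally above 70%, and freeze some.

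5. Sort single cells into two 96-well plates per guide, with 50% conditioned medium, and clone the control too. Allow two to three weeks, and keep slow, rounder colonies, since these may be your nulls.

6. Screen about 24 clones by blot, then deep sequence the candidates' amplicons. NIH 3T3s are aneuploid, so expect more than two alleles, and require frameshifts with no wild-type or in-frame alleles.

7. Keep three nulls spanning both guides and three control clones. Freeze early, test for mycoplasma and blot for Pyk2, which can compensate. Rescue with near-endogenous FAK is your best evidence that a phenotype is real.

DNA damage can induce FRNK in mouse fibroblasts, even in FAK nulls. Your UV dose may or may not, so blot controls and nulls with the C-terminal antibody before UV and 14 to 24 hours after. If the band rises, confirm it by RT-PCR for FRNK's unique noncoding first exon, then knock it down through that exon to see whether it affects migration.

If nulls won't grow, use freshly edited pools, which also avoid clonal variation. For migration, choose a UV dose that leaves both genotypes viable and track individual cells if you can, since death or arrest can masquerade as slow wound closure.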